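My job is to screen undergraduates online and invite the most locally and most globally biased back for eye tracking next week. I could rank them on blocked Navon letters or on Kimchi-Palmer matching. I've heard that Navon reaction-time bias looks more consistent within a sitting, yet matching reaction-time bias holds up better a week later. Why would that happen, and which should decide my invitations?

The difference over a week is clear: Navon bias retests at about 0.4 and single-match bias at about 0.7. The opposite ordering of their split-halves is less firmly established.

The likeliest reason is that the bias behind Navon responses shifts more between sessions, while halving the short matching task leaves too few trials for a steady score. Practice or drifting speed across fixed-order Navon blocks might also raise split-half and lower retest with no real change in bias.

I can choose without settling the cause. My groups must still differ next week, so retest is the figure I need. With Navon, I'd expect extreme scorers to return less than half as far from the mean. With matching, they should keep roughly two thirds of that distance.

I'll randomly mix 32 single-match and 32 free-choice trials, each with a 250 ms reference, a 250 ms blank and choices shown until response. Since matching hardly tracks Navon bias, I'll describe the groups as differing in matching bias. I'll rank people by median correct local minus median correct global single-match time and invite both tails.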